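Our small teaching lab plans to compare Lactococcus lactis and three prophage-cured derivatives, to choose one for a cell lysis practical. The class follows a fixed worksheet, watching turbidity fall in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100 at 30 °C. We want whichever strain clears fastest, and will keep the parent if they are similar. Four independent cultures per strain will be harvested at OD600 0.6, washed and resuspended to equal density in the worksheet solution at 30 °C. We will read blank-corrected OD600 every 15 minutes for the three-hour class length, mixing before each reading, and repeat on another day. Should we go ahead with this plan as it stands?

Your comparison depends on falling turbidity being a fair measure of what the students will see. Triton-induced autolysis in phosphate buffer is an ordinary assay for Gram-positive bacteria, and it needs cells with active wall hydrolases. Exponentially growing L. lactis meets that requirement, and harvesting at the same OD before washing and equalising the suspensions limits differences in growth stage, carried-over acid and starting density.

The prophages might seem a complication, since you are not deliberately inducing them and their endolysins may contribute little. However, lactococci have their own autolysins, so clearing does not require induction. Curing could also have introduced other changes, which would matter if you wanted to attribute a difference to a particular prophage. You only want the fastest strain, whatever the cause.

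Settling could imitate lysis, especially if the strains differ in chain length, but you mix before every reading. Chain length and cell shape can also affect light scattering, so equal OD need not mean equal cell numbers. Yet the worksheet itself measures turbidity, and you are using its solution, temperature and duration, so any such effect is part of the performance you are choosing. The blank accounts for the detergent solution, and Triton is well below its cloud point at 30 °C.

Readings every 15 minutes should resolve clearing that typically takes tens of minutes to hours. Four independent cultures per strain, repeated on another day, should reveal any advantage large enough to matter in class. If the differences are too small to distinguish, you already have a sensible rule in keeping the parent.

I see little risk of this design leading you to the wrong strain for the practical. Go ahead as planned.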